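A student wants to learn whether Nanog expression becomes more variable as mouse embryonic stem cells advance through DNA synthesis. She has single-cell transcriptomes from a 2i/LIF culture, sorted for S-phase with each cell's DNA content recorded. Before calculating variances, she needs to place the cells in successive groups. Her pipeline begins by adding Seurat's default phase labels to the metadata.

**Which label will probably be most common, and why?**

G1 will probably cover more than half the cells. It requires only two negative scores, and coarse control-gene matching means the scores need not center on zero. The intuitive estimate of one quarter is therefore too low.

**How would keeping only S calls affect her variance estimates?**

She would have few cells, mostly under roughly 40% replicated, and could miss any later change. The scarce G2/M calls tend to lie beyond roughly 70%. These boundaries rest on little evidence, so she should retain all the cells and compare their labels with recorded DNA content.

**How should she form the groups?**

DNA content will serve for now. For finer staging, she should avoid other systems' markers, which transfer poorly, and sequence DNA and RNA from the same cells, with G1 controls. She should calculate 100 × replicated bins / analyzed bins, keep cells at 10–90% and select markers by fitting log expression against that score with generalized additive models. Once their diffusion map demonstrably follows replication, she can order and group her original cells.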